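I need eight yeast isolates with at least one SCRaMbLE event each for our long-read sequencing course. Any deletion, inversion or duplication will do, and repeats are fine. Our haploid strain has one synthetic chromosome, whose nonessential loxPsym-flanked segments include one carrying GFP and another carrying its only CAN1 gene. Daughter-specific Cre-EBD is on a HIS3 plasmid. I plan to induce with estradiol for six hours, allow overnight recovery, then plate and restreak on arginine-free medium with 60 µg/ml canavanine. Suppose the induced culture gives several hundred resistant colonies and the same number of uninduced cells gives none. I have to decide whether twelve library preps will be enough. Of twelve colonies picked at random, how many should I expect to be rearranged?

When estradiol sends Cre into the nucleus, only some daughters will recombine, so an unselected plate could contain plenty of unchanged cells. Your twelve, though, come from canavanine plates, so what matters is how a cell could grow there without being rearranged.

The straightforward route is recombination between sites flanking CAN1, which releases the gene as a circle and leaves a deletion. That circle will usually be diluted away. If it carries an origin and persists, or reinserts elsewhere, the cell should still make permease and be killed. A simple inversion should also leave it sensitive. These outcomes cost you colonies, but do not put unchanged isolates among the survivors.

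Permease already in the membrane lingers after the gene has gone, which is why the overnight recovery helps. Recovery also lets one recombinant produce several siblings, but you have said that repeats are fine.

Could the cell discard the whole chromosome instead? In a diploid that would be a real concern, but your haploid needs its essential genes. Could CAN1 simply acquire a point mutation? It could, but such mutants should arise about equally without estradiol, and the same number of uninduced cells gave none against several hundred. That puts the likely background at around one percent or less. The empty control also argues against sensitive cells leaking through, and restreaking should remove any passengers.

Once the circle is lost, the deletion cannot revert during growth for DNA extraction. Residual Cre activity might add further events, but every descendant would still carry the original one. GFP may well remain, because it sits on a separate segment, so a green colony is no reason for rejection. Long reads at ordinary coverage should readily span the new junction.

I would expect all twelve to be rearranged, occasionally eleven, nearly always through a deletion that includes CAN1. Go ahead with twelve preps, taking each from a well-isolated colony on the selective restreak. I am very confident that you will get the eight you need.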